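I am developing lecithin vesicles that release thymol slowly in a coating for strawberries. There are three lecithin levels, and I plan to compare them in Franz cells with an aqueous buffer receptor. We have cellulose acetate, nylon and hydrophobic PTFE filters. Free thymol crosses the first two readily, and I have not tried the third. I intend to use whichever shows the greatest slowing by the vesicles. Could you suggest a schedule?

Test all three lecithin levels on every filter that wets, and choose by rate, lag and retained thymol together. Picking the greatest slowing would reward a filter that catches vesicles. That can affect the richest coating most and scramble your ranking even when free thymol passes easily.

First, presoak filters of matching pore size in buffer. Try PTFE with thymol solution, since an aqueous medium may leave its pores dry.

Next, run about six cells per pairing for eight hours, including equally concentrated thymol in the coatings' solvent. Cumulative release is (CV + vS)/A, where C is the latest concentration, V receptor volume, v aliquot volume, S the total of previous concentrations and A area. Fit the straight stretch against root time for the rate, and square its horizontal intercept for the lag. Shred each spent filter, sonicate for 15 minutes in a capped vial of ethanol and measure thymol.

Finally, calculate between-filter rate ratios with confidence intervals for each coating. Dependence on lecithin signals interference. Eliminate filters combining lower rates, longer lags and higher retention, and favor consistently brief lags and low retention. Assay the buffer for lecithin too, because speed alone does not prove accuracy.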